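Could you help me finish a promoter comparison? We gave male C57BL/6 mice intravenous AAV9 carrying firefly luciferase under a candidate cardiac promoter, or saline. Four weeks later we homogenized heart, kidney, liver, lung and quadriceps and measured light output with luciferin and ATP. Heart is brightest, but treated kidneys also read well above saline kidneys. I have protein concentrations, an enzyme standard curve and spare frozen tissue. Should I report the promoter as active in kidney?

Your reporter is firefly luciferase, which has no endogenous counterpart in mouse tissue. High kidney readings are suspect when the reporter is placental alkaline phosphatase, because native renal activity can survive heating at 65 °C and L-homoarginine. That activity does not generate light from luciferin and ATP, so you can analyze kidney just as you do the other organs.

1. Confirm that every reading lies within the linear range of your standard curve. Dilute and reread any that exceed it, and keep very bright heart samples away from dim wells.

2. Convert light output to luciferase amounts and divide by the protein in each reaction. Average technical replicates so that each mouse contributes one value per organ.

3. For each organ, subtract the saline mean from the treated mean and calculate a confidence interval for the difference.

4. If the kidney interval lies above zero, report renal expression. Divide net kidney activity by net heart activity to show its size relative to the intended target. You would need staining only if you also wanted to identify the expressing cells.

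5. Use the frozen tissue to measure vector genomes by qPCR in any silent organs, particularly liver. Genomes without luciferase support restriction by the promoter. Where genomes are absent, the promoter has not been tested.

6. State the conclusion for AAV9, intravenous delivery and the dose you used. A different route or dose could reach other tissues and expose activity that you have not seen here.

Provided the excess you describe holds after normalization, the answer is yes. Keep kidney in the specificity comparison, and describe the construct as expressing most strongly in heart, with additional expression in kidney.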